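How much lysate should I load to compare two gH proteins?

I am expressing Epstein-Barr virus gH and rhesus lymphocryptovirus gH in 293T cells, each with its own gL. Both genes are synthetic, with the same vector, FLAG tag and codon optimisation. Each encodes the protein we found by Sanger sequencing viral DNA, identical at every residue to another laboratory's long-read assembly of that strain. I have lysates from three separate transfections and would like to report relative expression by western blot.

Best answer: Load equal total protein, with a dilution series of each sample.

Comparisons like this can go wrong when a gene is synthesised from an unconfirmed database entry. The original RefSeq rhesus gH has a probable assembly error near residue 614 that keeps the reading frame open but removes a cysteine and severely impairs expression. Neither high identity nor matched constructs would protect you from that. However, both of your proteins were read from viral DNA and agree completely with independent assemblies. That settles the matter, so you can go straight to the blot.

1. Measure the protein in each lysate with an assay compatible with your lysis buffer, and bring all samples to the same concentration.
2. Prepare them identically in reducing sample buffer.
3. As a starting range, load 20, 10, 5 and 2.5 micrograms of each. Keep the two species from each transfection on the same gel, and include untransfected lysate.
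4. After transfer, stain the membrane for total protein and image it.
5. Probe with anti-FLAG, since separate antibodies against each gH could differ in sensitivity. Capture an image without saturated pixels.
6. Subtract background and select the loads at which doubling the lysate roughly doubles the signal. Divide each gH signal by the total protein signal in its lane.
7. Divide the normalised rhesus value by the Epstein-Barr value for each transfection, and report all three ratios with their geometric mean.

If one band is too faint to measure, extend its series upwards while keeping both the band and the stain within their linear ranges. Correct sequences need not express equally. Should you find a consistent gap, check transfection efficiency, gL expression and the insoluble fraction. If those are comparable, you can reasonably report a difference between the proteins in these cells.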